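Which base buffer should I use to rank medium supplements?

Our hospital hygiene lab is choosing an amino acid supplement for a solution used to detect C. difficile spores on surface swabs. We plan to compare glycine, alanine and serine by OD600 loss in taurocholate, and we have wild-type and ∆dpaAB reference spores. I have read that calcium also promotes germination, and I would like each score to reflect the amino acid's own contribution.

Most people would start by putting EGTA in every well to silence calcium. That could make all your supplements look useless. Besides its co-germinant effect at much higher concentrations, calcium appears necessary in low-micromolar amounts, probably as a cofactor, and just 2–10 µM EGTA can inhibit germination.

Rank the amino acids in ordinary, untreated buffer with no calcium added. Use ∆dpaAB spores to keep released calcium from boosting the scores, and include taurocholate-only wells as a baseline. These spores need roughly four times more glycine than wild type, so use 50 mM glycine with 0.2% taurocholate as your benchmark. Check faint responses microscopically, and confirm the final recipe with wild-type spores.

To see whether the trace requirement holds in your solution, run a separate 0–50 µM EGTA series. Take the smallest dose that largely blocks the benchmark and compare it with untreated wells, equimolar CaCl2 alone, and the two combined. Some recovery, with no boost from calcium alone, supports it. This check matters because the evidence is indirect and comes from one strain background and buffer.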